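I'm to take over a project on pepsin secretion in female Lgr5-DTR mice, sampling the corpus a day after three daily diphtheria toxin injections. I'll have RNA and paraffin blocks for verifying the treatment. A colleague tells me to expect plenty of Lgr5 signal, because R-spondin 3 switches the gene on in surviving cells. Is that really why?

That explanation is only possible. The toxin might instead spare cells with little Lgr5, which then form more of the sample. In young males, Lgr5 mRNA can hold steady despite chief cell loss, but labs differ and females are an open question.

I'll therefore stain for gastric intrinsic factor, count positive cells per gland blind, and calculate depletion as 1 − (mouse's count ÷ control mean). I'll compare that with H&E and Lgr5 qPCR in at least three treated and three control females. If the cells go and the transcript stays, I'll trust the staining.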